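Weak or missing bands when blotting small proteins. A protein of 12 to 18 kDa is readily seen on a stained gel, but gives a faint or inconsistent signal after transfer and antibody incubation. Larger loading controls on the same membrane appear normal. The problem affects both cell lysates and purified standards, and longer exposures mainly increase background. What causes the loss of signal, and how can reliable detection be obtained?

The likeliest cause is that the protein passes through the membrane during transfer. Small proteins leave the gel quickly and are poorly retained, so conditions that suit the loading control can lose them. The weak purified standard argues against low expression or poor extraction.

For the next attempt, run a 15% gel or a Tris-tricine gel and use methanol-activated 0.2 µm PVDF. Equilibrate the gel for only five minutes, then wet transfer in cold 25 mM Tris, 192 mM glycine and 20% methanol, without SDS, at 100 V for 30 to 40 minutes. Semi-dry transfer at 15 V for 15 to 20 minutes is a good alternative.

To locate the loss, place a second membrane behind the first and include a lane with about 1 µg of purified protein. Afterward, stain both membranes with Ponceau S and the gel with Coomassie.

- Protein on the second membrane indicates overtransfer. Shorten the run or lower the voltage.
- Protein on the first membrane that gives little signal may be washing off. Dry the PVDF completely and rewet it in methanol before blocking. If needed, fix the freshly transferred membrane in 0.4% paraformaldehyde in PBS for 30 minutes, comparing with an unfixed strip because fixation can mask epitopes.
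- Protein that remains through the washes but stays undetected suggests an antibody problem. Dot blot native and denatured standard, and change antibodies if only the native form reacts. Otherwise, titrate the primary overnight at 4 °C and try 3% BSA instead of milk.
- Protein left in the gel indicates incomplete transfer, which can affect very basic proteins. Try 10 mM CAPS at pH 11 with 10% methanol.

Once bands appear, run a dilution series of roughly 1 to 100 ng of standard to establish the linear range. Normalize to total protein, since a short transfer may leave larger controls partly in the gel.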